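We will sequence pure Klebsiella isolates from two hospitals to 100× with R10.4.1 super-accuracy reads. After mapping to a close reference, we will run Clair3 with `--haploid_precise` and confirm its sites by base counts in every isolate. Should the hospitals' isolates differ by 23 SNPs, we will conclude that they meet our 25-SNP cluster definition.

Review: Only candidates that survive a fixed rule reach confirmation. Such rules shed real cases that depart from type, so totals run low. Metabolite software offers a precedent, when an intensity cutoff removes real secondary ions before identification starts.

Here, `--haploid_precise` silently removes well-supported SNPs that Clair3, for undetermined reasons, considers heterozygous. Just three distinguishing SNPs lost from all their carriers would turn 26 into 23, so the conclusion would be premature.

Retaining every heterozygous call would be less accurate still. Draw candidates from PACU as well, filter each caller separately, and recount the combined sites throughout, using N where the strands lack a clear, shared majority. Check any cluster this near the cutoff against polished assemblies before reporting it.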